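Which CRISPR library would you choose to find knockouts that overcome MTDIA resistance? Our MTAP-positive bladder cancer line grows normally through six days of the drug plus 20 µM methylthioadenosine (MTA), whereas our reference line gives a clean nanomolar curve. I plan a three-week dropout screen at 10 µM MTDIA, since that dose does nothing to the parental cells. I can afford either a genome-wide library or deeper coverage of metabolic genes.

Put the parental cells through at least twelve days of treatment with MTA before buying either library. Your reference proves that the drug works, but your bladder line may simply respond later, perhaps because it first boosts MTAP. Its IC50 could be nanomolar in the second week, in which case 10 µM would suppress the whole pool and erode your coverage.

Set up a grid of doses, from 1 nM to well above your screening dose, against 0, 10 and 20 µM MTA. Include wells without drug at each MTA level. Replenish medium and both compounds every 48 hours, and count and replate every four days. For each count, compute treated cells divided by matched control cells, corrected for any you discarded. The IC50 is where that fraction reaches one half.

The twelve-day guideline has limited support outside prostate cells, so I would continue for your full three weeks. If the line stays flat, either library is defensible. If it responds late, you need a different resistant model.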